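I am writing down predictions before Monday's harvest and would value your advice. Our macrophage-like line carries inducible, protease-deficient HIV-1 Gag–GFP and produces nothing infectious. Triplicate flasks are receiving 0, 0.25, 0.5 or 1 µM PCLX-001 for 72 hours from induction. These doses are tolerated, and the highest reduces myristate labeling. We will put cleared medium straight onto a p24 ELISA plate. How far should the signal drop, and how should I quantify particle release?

The important detail is that your medium goes onto the plate unfractionated. It will contain any soluble Gag as well as particles, and Gag that cannot assemble appears to leave these cells anyway. Predict a dose-dependent rise in p24, to roughly three times vehicle at 1 µM, with little or no particle release at that dose. The figure comes from a single engineered line, so use it loosely.

On Monday, clear each harvest at 3,000 g for 10 minutes and reserve some for "total supernatant p24". Layer the remainder over 20% sucrose and centrifuge at roughly 120,000 g for one hour at 4°C. Run the same fraction of every pellet on a Gag blot, with cell lysates alongside. Report each of the three measurements as treated divided by vehicle, taking only the pellet as particle release.

Recheck viability at harvest, since even 2 µM can be toxic. Soluble release is an inference and its route is unknown, but you can confirm it by assaying the liquid above the cushion.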